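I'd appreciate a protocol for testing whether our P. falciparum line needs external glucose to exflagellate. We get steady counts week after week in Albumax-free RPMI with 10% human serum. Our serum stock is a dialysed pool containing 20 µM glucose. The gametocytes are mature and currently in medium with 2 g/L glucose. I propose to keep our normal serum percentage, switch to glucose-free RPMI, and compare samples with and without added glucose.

Your design is sound. Serum hides a glucose requirement when it contains the normal 5 mM or so, because a 10% supplement then supplies about 500 µM, above the roughly 300 µM that saturates exflagellation. In that situation, you would reduce it to about 0.1%, since removing it altogether makes counts erratic. Your dialysed pool contributes only 2 µM at 10%, against a half-maximal requirement near 100 µM, and it already supports steady counts. Keep it at 10%.

1. Mix 2 mL of your serum with 18 mL buffered glucose-free RPMI. Divide the mixture, add glucose to 2 g/L in one half, and warm both to 37°C.
2. Take three equal samples from one culture. Assign one to each test medium and keep the third in routine medium as a reference.
3. Wash each sample three times in its assigned medium at 37°C. Work quickly and match the timing, because glucose-deprived cells lose substantial ATP in about 20 minutes.
4. Remove the supernatant thoroughly each time. If 5% of the old medium remains per wash, carryover is 11,100 µM × 0.05³, or about 1.4 µM. Total background is then below 4 µM.
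5. Activate each sample in its assigned medium with 100 µM xanthurenic acid at room temperature.
6. Count exflagellation centres at 20 minutes and express them as a percentage of the reference. Do not count cells that have merely rounded up, as that happens without glucose.
7. Alongside these, activate a spare portion of the glucose-free washed cells with glucose restored. Recovery argues against damage during washing.
8. Repeat with at least three independent cultures.

If the fed sample matches the reference, the unfed sample forms no centres and restoring glucose rescues it, you can conclude that your line needs external glucose under these conditions.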